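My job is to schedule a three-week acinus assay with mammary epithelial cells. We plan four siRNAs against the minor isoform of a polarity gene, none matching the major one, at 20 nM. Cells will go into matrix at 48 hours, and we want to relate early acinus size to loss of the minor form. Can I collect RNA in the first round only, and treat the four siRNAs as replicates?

Calling treatments replicates assumes that they leave the system in the same state. These share an intended target, but that target has a close relative, and indirect responses needn't match from one reagent to the next.

Indeed, an unmatched isoform often climbs with one siRNA and sinks with another, for reasons still uncertain. Its fold change is usually smaller than the target's, but in my abundant major form that could mean many transcripts. Merging the four would bury reproducible differences in the error bars, and one RNA harvest couldn't distinguish them from noise.

I'll book a 48-hour harvest in each of three independent transfections, with two non-targeting control transfections each time. Every siRNA gets qPCR for minor, major and a shared exon. I'll keep the four separate, and plot acinus size against each isoform and against their ratio.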